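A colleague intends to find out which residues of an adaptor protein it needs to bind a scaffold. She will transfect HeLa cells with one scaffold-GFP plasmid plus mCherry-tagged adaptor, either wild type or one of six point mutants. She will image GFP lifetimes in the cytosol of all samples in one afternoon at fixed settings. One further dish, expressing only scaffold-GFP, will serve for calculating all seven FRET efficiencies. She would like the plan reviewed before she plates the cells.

A mutant series with a single reference deserves a second look, and the thing to check is which partner carries the mutations. Trouble arises when the donor fusion changes from sample to sample. Two donor constructs that differ by one residue, even far in sequence from the tag, can have unquenched lifetimes separated by as much as the FRET effect, while both proteins localize and function normally. Borrowing the wild-type value can then erase a real interaction or inflate a weak one.

In this plan all six mutations are in the acceptor-tagged adaptor. Every dish contains the identical scaffold-GFP, measured in the same cell line, compartment and session. Leaving the adaptor out of any of the seven samples would give exactly the control she has already planned, so six more such dishes would only be replicates.

She should measure about ten cells in her scaffold-only dish to obtain τD, then calculate E = 1 − τDA/τD from each cotransfected sample's lifetime, τDA, using amplitude-weighted values throughout. The plan is approved with its one reference.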